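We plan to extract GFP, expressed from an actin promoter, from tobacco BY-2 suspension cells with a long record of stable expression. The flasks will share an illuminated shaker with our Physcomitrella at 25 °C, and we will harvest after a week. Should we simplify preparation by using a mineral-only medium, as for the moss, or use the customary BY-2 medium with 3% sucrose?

Silencing is the usual worry with suspension lines, but your record of stable expression answers it.

Feeding sugar to an illuminated production culture does raise a question, because a supplement meant for growth can cost protein. In Physcomitrella using the actin5 promoter, 1% glucose or sucrose can eliminate most product within three weeks, for unknown reasons. There one omits sugar and tests auxin directly, even though both induce similar filaments.

That choice exists only because moss feeds itself by photosynthesis. BY-2 cells cannot, however well lit the shaker, and would starve on minerals alone. Take your second option. Use the customary medium with 30 g/L sucrose and its normal supplements, subculture at your usual dilution, and harvest after a week as planned.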